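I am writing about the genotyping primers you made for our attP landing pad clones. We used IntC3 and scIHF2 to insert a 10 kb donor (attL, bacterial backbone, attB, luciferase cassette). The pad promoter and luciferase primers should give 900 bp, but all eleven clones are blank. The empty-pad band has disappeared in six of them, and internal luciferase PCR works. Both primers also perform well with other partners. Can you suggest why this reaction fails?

Most likely the pad recombined with the donor's attL, which IntC3 tends to prefer over attB when both are present. The whole plasmid goes in, giving pad promoter, attP, backbone, unused attB, luciferase, attL. That puts the backbone between your primers, making the product several kilobases long. It would explain the six clones that lost the empty-pad band. The other five are probably random integrants or mixed clones.

On those six, pair the promoter primer with a backbone primer facing it, and a primer at the cassette's far end with a downstream pad primer. Sequence both products, expecting attP and attL respectively. Also try your original pair with a long-range polymerase and an eight-minute extension. If these fail, check att orientation and test for reversed cargo using the promoter primer with an opposite-facing luciferase primer.

If you need insertion through attB, retarget with an attB-only donor. For a backbone-free locus, flank the donor backbone with loxP or FRT sites, then excise it with Cre or Flp and verify. Re-expressing IntC3 risks removing the whole insert.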